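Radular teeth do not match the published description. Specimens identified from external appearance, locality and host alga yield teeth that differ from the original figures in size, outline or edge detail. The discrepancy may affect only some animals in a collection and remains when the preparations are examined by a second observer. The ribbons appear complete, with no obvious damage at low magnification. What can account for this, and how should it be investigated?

The likeliest explanation is that unlike teeth or views are being compared, although a second species is a real possibility when only some animals differ. Check these in order:

1. Teeth change with growth. Sacoglossans retain their earlier, smaller teeth, so size and shape vary within a ribbon as well as between animals. Compare leading teeth and plot their length against body length.
2. Viewing conditions differ. Tilt alters outline, residual tissue hides denticles, and harsh digestion can erode edges without obvious damage. Examine clean teeth lying flat, by light microscopy and then SEM, since an edge originally drawn as smooth may bear denticles the author could not resolve.
3. Edge detail varies along the ribbon. In Elysia, the leading tooth can be smooth while an older one is finely denticulate. If edges disagree, score every accessible, fully formed tooth in both limbs by SEM, noting its position. Where one radula shows both states, denticulation alone cannot separate species.
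4. The collection includes a lookalike species. Appearance, locality and host do not exclude this. Sequence COI from several matching and mismatching animals, adding a nuclear marker such as H3 if they separate.
5. Diet has affected tooth form, as it does in some sacoglossans. Recheck each host identification and compare animals by alga.
6. The description is incomplete or inaccurate. Suspect this especially if every specimen differs, and consult the types or material from the type locality.

The quickest start is to remeasure similarly sized animals at the same tooth position and orientation. Differences that persist and follow the genetic groups suggest separate species. If doubt remains, use "cf.", illustrate the discrepancy and retain vouchers.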